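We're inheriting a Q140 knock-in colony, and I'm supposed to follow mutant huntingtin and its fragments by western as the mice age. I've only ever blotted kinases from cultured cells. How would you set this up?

I'd plan three readouts: full-length protein, soluble fragments and aggregates. Soluble fragments tend to fade with age as they aggregate, so a standard western alone can mislead you. Collect striatum and cortex at about 2, 6 and 12 months from four to six mice per genotype, including wild-type littermates. Snap freeze the tissue and size each animal's CAG repeat, because it drifts.

Homogenize in ten volumes of cold RIPA with protease inhibitors and Benzonase. Sonicate and save some whole lysate, spin the rest at 16,000 g for 15 minutes, and keep the pellet. Aliquot for single use, since thawing encourages breakdown that mimics real fragments. Heat 30 to 50 µg in reducing LDS buffer at 70°C for ten minutes.

Huntingtin is about 350 kDa, so use a 3 to 8% Tris-acetate gel, run long enough to separate the slower mutant band from wild type. Wet transfer to nitrocellulose overnight at 30 V in the cold, with 10% methanol and 0.02% SDS. MAB2166 or D7F7, starting at 1:1,000, detects both alleles, while MW1 or 1C2 favors expanded polyglutamine. Normalize to total protein and check linearity with a dilution series.

For fragments, run whole lysate on a 4 to 12% Bis-Tris gel with a shorter transfer. Stay with nitrocellulose, since PVDF can lose the exon 1 protein. MAB2166 and D7F7 bind too far downstream to see the smallest fragments. MW1 or 1C2 shows the ladder, but 1C2 can miss exon 1, so for that use mEM48, starting at 1:50, or the exon 1-specific 1B12 or 11G2. Antibody and membrane performance varies between labs, so check yours in a pilot. Exon 1 runs well above its predicted size, roughly 50 to 100 kDa depending on the gel, so locate it with repeat-matched exon 1 transgenic lysate and confirm it's absent from wild type. If it's too faint, immunoprecipitate from about 1 mg of lysate with 3B5H10 and detect with MW8.

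For aggregates, resuspend the pellet in 2% SDS, filter through 0.2 µm cellulose acetate and probe with MW8 or S830. If you later need precise numbers from many mice, HTRF or MSD assays are better.

Practice on one young mutant, one old mutant and a wild type first, leaving the wells attached during transfer to catch trapped material. Ask the donating lab for aged frozen brains now, as that could save you a year.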